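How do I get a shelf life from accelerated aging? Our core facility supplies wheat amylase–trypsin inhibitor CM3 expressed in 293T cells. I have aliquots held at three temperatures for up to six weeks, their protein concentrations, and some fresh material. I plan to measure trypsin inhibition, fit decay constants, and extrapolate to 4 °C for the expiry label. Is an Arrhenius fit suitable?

Possibly, but any decay fit needs measurable starting activity, and recombinant CM3 can lack both trypsin and amylase inhibition even when fresh. For 293T material, measure α-glucosidase inhibition instead. The evidence is thin, so first confirm that fresh CM3 inhibits dose-dependently and a mock purification does not. Then calculate the surviving fraction as f = IC50(fresh) / IC50(aged). If ln f falls linearly with time, its slope is −k. Extrapolate ln k against reciprocal absolute temperature, and verify the predicted expiry with aliquots actually kept at 4 °C.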